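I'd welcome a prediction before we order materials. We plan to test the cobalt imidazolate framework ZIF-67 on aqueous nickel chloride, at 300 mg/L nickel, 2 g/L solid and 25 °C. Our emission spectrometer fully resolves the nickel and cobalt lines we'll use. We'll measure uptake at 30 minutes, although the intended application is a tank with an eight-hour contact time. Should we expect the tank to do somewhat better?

Cobalt interfering with the nickel signal is the natural worry, and your resolved lines dispose of it.

My concern is that you are extrapolating forward in time with a solid whose structure may not last in the solution. An early measurement is a safe minimum only if what has been captured stays captured. A sorbent that dissolves or recrystallises can surrender part of its load along the way.

In your case the framework could collect nickel in the first minutes and alter over the following hours. The bench figure would then flatter the tank, and you would order too little sorbent while believing you had a margin.

The zinc analogue, ZIF-8, can behave this way with copper, ending a fifth to a quarter below its half-hour uptake even with solid in excess. The cause is probably weak binding together with collapse of the framework, and other laboratories' results are mixed. For ZIF-67 and nickel it is only a suspicion. Uptake might rise, hold or fall, and you shouldn't borrow that percentage.

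To find out, run triplicates with samples at 5, 10, 20 and 30 minutes, every quarter of an hour to 90 minutes, and then at 2, 6, 8 and 24 hours. Remove the solid at once each time. Release should appear as dissolved nickel rising from a minimum by more than the replicate spread. Compare diffraction patterns of fresh and recovered powder to see whether the phase survives. Size the tank's dose from the eight-hour result, and call that equilibrium only if the neighbouring points agree with it.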